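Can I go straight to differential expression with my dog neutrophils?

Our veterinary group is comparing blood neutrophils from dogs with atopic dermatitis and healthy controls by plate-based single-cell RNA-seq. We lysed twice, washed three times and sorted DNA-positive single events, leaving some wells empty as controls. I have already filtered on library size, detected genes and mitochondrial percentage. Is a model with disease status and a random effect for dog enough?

You probably need one more term, for red-cell carryover. Red cells and reticulocytes that survive lysis have no nucleus, so a droplet holding one of them plus a neutrophil can still look like a DNA-positive singlet. Your filters accept it because the neutrophil is there. Meanwhile, globin uses up reads and can make other genes look reduced or absent.

In mouse blood prepared this way, something like four passing wells in ten can contain haemoglobin transcripts, and a few contain a great deal. That number is not well established and may differ in dogs, so find yours as follows.

1. Look up the adult alpha- and beta-globin genes in your canine annotation, including any listed only by locus identifier. For each well, take the mean of log(normalised counts per million + 1) across them. Save the globin fraction of total counts too.
2. View histograms of that score and of the separate genes. Higher peaks set apart from a near-zero peak, with the genes increasing together, point to co-sorted cells. A flat background that your empty wells share points to ambient RNA.
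3. Define tiers at the gaps between your peaks. Borrowed thresholds will not match your depth and scaling. If you see no gaps, carry the continuous score forward.
4. Keep every convincing neutrophil with enough non-globin counts. Treating positives as outliers could remove a large minority of usable cells.
5. Fit expression against disease status plus tier, with your random effect for dog. This is the key change, and it also applies if you compare numbers of detected genes.
6. Break down the tiers by dog, plate and disease status to expose confounding, and make sure they are not driving clusters. Rerun the main tests on globin-free wells, since adjustment is not guaranteed to remove the distortion.

Enter tier as a categorical factor. A higher tier might mean a younger, more RNA-rich red cell, so it cannot be read as a cell count.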